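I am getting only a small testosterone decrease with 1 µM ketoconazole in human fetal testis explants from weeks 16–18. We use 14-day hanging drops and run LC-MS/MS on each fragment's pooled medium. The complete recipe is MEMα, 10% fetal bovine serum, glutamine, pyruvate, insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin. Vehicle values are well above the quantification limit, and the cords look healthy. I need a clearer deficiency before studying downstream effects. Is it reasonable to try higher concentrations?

Yes, a dose series is the right next step. Weak suppression can be misleading when hCG is present in every arm, because stimulation may offset a partial enzyme block. The remedy then is to move hCG to an arm of its own. Your recipe contains neither hCG nor LH, so that explanation does not apply, and your controls already make plenty of testosterone to measure. Proceed with an ordinary titration.

1. Make a fresh ketoconazole stock and check your dilutions. Leave the medium as it is.
2. Distribute 1 mm³ fragments from each fetus across vehicle and several concentrations, such as 1, 2, 5 and 10 µM. Hold DMSO at 0.1% and include replicate fragments.
3. Keep them in 40 µL drops for 14 days, exchanging all medium every 48 hours and pooling it by fragment as before.
4. Quantify testosterone and androstenedione. At each dose, percentage suppression is 100 × (1 − treated/average vehicle value of the same fetus). Make paired comparisons, counting each fetus once.
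5. Add BrdU before fixation, then examine cord structure, cleaved PARP for apoptosis and BrdU incorporation for proliferation. Cords generally tolerate 1 µM but can be disrupted at 10 µM, and low testosterone from damaged tissue is not a useful model.
6. Choose the lowest concentration that gives consistent, adequate suppression with healthy tissue, and confirm it at each age you plan to study.

Keep your expectations modest. At 1 µM, second-trimester tissue typically loses only a third or so of its testosterone output, whereas early tissue loses about two thirds. Findings are not uniform across laboratories, so let your own pilot settle the dose.

When you move downstream, measure secreted INSL3, AMH and inhibin B, since staining can look normal despite altered function. Unchanged values at these ages could reflect either lower androgen sensitivity or insufficient suppression.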